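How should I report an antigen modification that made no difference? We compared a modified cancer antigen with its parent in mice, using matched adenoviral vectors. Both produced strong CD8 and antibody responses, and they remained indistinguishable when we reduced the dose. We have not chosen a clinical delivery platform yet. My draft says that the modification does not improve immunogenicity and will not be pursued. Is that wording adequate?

That sentence would turn a tie in one vector and one species into a verdict on the antigen, and you could lose a useful design. Lowering an adenoviral dose reaches fewer cells, but each may still make enough of the poorer antigen to hide its handicap. This explanation is unproven, and nobody has established how big a gap can be concealed.

Before deciding, deliver both antigens as mRNA in lipid nanoparticles. Try 1.5 µg intramuscularly for both prime and boost, piloting the parent to get a measurable response distinctly below the vector's. Begin with roughly ten mice per arm, and use more if responses vary widely. Assay against the parent antigen, and calculate the modified-to-parent ratio and its confidence interval separately for each platform.

If the change should act in antigen-presenting cells, also test both vectors on monocyte-derived dendritic cells from about six human donors. Compare surface antigen and viability within donors at 48 hours.

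Pursue the modification if it wins reproducibly, folds properly and is no worse in your eventual vector. Abandon it if the sensitive tests also rule out a useful improvement.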